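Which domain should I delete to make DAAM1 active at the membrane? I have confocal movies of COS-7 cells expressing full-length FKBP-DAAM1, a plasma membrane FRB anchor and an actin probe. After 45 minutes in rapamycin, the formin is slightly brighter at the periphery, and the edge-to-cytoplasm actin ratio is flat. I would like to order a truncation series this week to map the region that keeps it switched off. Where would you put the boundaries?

Hold the order, and repeat the full-length experiment with a latrunculin pulse during recruitment. Your faint rim suggests that most of the formin never reached the membrane, probably because the actin network retains it. Flat actin therefore says little about autoinhibition. A truncation might even look activated simply because it travels more freely.

Confirm that rapamycin relocates free FKBP in these cells. Then take a baseline in a new dish and add latrunculin A at 500 nM with rapamycin at 1 µM. Acquire every minute. Once micron-sized actin spots have formed and DAAM1 outlines the cell, typically after 15–20 minutes, change the medium three times in about three minutes. Use warm, latrunculin-free medium that still has 1 µM rapamycin, and image recovery right away. Run a matching dish without rapamycin.

Look for an actual gain in edge actin alongside central loss. If you see it, no deletion is needed for activity in this recovery assay. Wild-type DAAM1 can behave that way, although the evidence is slim and relies on overexpression, so check before cloning.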